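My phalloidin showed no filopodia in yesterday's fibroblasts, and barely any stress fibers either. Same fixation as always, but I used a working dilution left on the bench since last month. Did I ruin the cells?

Your cells are probably fine, and the old phalloidin is the likely culprit. Dilute conjugate doesn't keep well at room temperature, especially in the light. Stress fibers normally survive fixation easily, so losing them too points to failed staining.

Make a fresh dilution from frozen stock, typically 100 to 200 nM in PBS with 1% BSA. Stain for 30 to 60 minutes in the dark, wash three times, and image the same day. You can restain yesterday's coverslips if they're unmounted or will soak off in PBS.

If fresh phalloidin also fails, check these in order:

- The stock may have deteriorated. Try a neighbor's working stock on a spare coverslip.
- Permeabilization may have been inadequate. Use 0.1% Triton X-100 for five minutes.
- The fixative may be old or contain methanol, which interferes with phalloidin staining. Fix new cells in fresh, methanol-free 4% formaldehyde for 10 to 15 minutes.

If stress fibers return but filopodia don't, focus right at the glass and lengthen the exposure, since filopodia are much dimmer. From now on, keep small stock aliquots at −20 °C and dilute only what you need that day.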